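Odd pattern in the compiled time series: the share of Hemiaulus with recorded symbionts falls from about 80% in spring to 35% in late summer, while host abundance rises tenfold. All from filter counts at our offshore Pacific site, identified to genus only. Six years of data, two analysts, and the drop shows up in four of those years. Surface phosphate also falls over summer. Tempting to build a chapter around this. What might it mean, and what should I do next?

I'd first suspect a change in which Hemiaulus species you are counting, combined with how visible their symbionts are. Summer blooms are often dominated by H. hauckii. Near 30°N in the North Pacific, its Richelia can fluoresce red like the chloroplasts and be invisible on filters, while those of H. membranaceus stay orange. If that holds at your site, it could produce your pattern without any loss of symbiosis. Notice too that 35% of ten times as many hosts means colonised cells rose more than fourfold.

A counting effect comes next, because crowded filters get less scrutiny per cell. Real decline is third, through hosts outgrowing their symbionts or blooms ageing. Phosphate stress could contribute, but almost anything seasonal will correlate with phosphate.

I'd make these checks before committing to a chapter:

1. Go through the count sheets. Compare the four years with the other two by analyst, microscope, storage time and cells per filter. Check whether "not recorded" was entered as "absent".
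2. Rescore about twenty archived spring and summer filters blind, with both analysts, identifying hosts to species. Score around 100 hosts each across many chains as symbiont visible, not visible or uncertain, using green excitation at 400×. Steady rates within each species would point to composition, while a drop that vanishes would point to counting. Old filters may have faded, and even fresh ones can't establish absence in H. hauckii.
3. Test the apparent negatives independently. Next bloom, gently crush live, net-collected H. hauckii on glass, disperse the contents and score trichomes with terminal heterocysts under epifluorescence, whether red or orange. Comparing this with matching filters is the most informative check. Meanwhile, try a DNA stain or FISH, or het-2 nifH qPCR on picked, rinsed chains. In archived DNA, steady copies per host would suggest missed symbionts, though multiple genome copies make this approximate.
4. Model the proportion with a beta-binomial regression including species, season, analyst and year. Only then ask whether phosphate explains differences between years.

If the archive is unusable, collect fresh material monthly from spring through the next bloom. A decline within one species, confirmed in crushed live cells, would make a strong chapter. Species succession or a demonstrated detection bias could make one too, so frame it around what drives the apparent decline.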